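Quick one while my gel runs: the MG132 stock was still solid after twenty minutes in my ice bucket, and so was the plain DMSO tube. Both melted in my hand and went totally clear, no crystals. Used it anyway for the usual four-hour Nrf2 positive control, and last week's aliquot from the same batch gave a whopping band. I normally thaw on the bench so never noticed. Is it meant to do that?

Yes, it's meant to do that. DMSO freezes at about 18.5°C, so it stays solid on ice and melts in your hand, just as your plain DMSO tube did. A clear solution with no crystals means the MG132 is dissolved, and brief hand warming won't hurt it, so your Nrf2 control should behave as usual.

Carry on thawing on the bench, with a quick vortex and spin before opening. Letting the tube reach room temperature while capped also limits condensation, which helps because DMSO readily takes up water.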